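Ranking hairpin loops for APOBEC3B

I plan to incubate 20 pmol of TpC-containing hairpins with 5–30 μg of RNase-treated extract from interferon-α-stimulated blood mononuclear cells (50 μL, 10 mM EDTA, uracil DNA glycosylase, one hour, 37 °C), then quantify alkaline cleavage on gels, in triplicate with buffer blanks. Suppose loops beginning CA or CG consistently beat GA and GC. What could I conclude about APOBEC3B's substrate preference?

This assay reports uracil made by any cytidine deaminase in the extract, because the glycosylase and alkali convert it to a break regardless of its source. Interferon-α strongly induces APOBEC3A in the monocytes among these cells, whereas APOBEC3B is scarce. APOBEC3A is also the more active enzyme and favors TpC in hairpin loops, and neither EDTA nor buffer blanks will separate the two.

You could therefore conclude that the extract prefers CA and CG loops, most likely through APOBEC3A, but you could not assign that ranking to APOBEC3B. Repeat it with purified APOBEC3B, or with APOBEC3B-expressing cells lacking APOBEC3A alongside a matched APOBEC3B knockout, keeping conversion in the linear range.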